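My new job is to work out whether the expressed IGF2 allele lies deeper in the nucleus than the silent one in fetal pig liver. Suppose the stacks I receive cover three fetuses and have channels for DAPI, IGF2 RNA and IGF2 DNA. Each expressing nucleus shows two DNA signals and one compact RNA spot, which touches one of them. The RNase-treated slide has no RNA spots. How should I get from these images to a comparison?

The first thing anyone would do is call the allele at the RNA spot active, call the other silent, and compare their depths. Is there any reason for me to do otherwise?

That reading fails when an RNA spot lies away from its gene. In fetal pig muscle, about three quarters of single H19 spots are away from both loci, and even the nearest allele need not be the source. A compact shape alone would therefore not satisfy me.

In these stacks, though, the spot touches one IGF2 locus in each expressing nucleus, and RNase removes it. I can see in this very tissue that the signal is RNA and that it sits at the gene. I have no need for another probe or a further experiment, so these are my steps.

1. I will segment each nucleus in three dimensions from DAPI, using the correct voxel dimensions, and exclude nuclei cut off by the edge of the stack.
2. I will keep the expressing nuclei and find the centres of both DNA signals.
3. I will label the allele touching the RNA spot as active and its partner as silent.
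4. I will measure the shortest distance from each DNA centre to the nuclear surface, so that both alleles are located by the same kind of signal.
5. I will divide each distance by the radius of a sphere with that nucleus's volume, to allow for differences in size.
6. I will subtract the silent allele's value from the active allele's within each nucleus. A positive difference means that the active copy is deeper.
7. I will summarize the differences separately for each of the three fetuses, since they are my biological replicates.

The ordinary interpretation is right here. I will use the IGF2 spot to identify the active allele and go ahead with the paired comparison.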